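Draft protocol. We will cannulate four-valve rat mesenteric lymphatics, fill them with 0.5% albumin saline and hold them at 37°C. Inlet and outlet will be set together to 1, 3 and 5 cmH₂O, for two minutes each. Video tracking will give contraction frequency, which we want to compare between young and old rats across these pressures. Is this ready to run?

Comments. Fixed settings deserve scrutiny, because a stimulus below threshold makes a capable system look inert. Filaments chosen for a rat's paw, for instance, are often too gentle to make it withdraw its chin while feeding.

Lymphatics this long have such a problem with imposed flow. In plain albumin saline, gradients up to 4 cmH₂O rarely inhibit them, probably for want of shear, so flow studies use two-valve segments or 1 mM luminal L-arginine. But that false negative requires a flow test. Your two ends always share one pressure, so you impose no flow and are measuring the response to stretch. Proceed as drafted.

1. Keep the four-valve segments and ordinary saline.
2. Equilibrate for 45–60 minutes at 3 cmH₂O.
3. Step both pressures together, and compare frequencies at each level.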